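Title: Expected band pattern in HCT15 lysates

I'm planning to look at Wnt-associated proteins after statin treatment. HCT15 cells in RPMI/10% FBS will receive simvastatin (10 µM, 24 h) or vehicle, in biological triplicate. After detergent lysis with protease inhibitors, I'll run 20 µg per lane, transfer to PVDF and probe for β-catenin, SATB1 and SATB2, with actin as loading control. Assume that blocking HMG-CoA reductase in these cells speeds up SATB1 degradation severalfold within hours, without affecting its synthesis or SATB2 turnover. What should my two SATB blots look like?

You should see a weaker SATB1 band in the simvastatin lanes and an essentially unchanged SATB2 band, both running at roughly 85 to 105 kDa. With synthesis constant, severalfold faster degradation drives SATB1 towards a severalfold lower level. How close it gets in 24 hours depends on its half-life. As a rough illustration, shortening that from 24 to 6 hours would leave about 30% of the vehicle signal.

Since 10 µM is well above what is needed to inhibit HMG-CoA reductase, could an unrelated drug response change the picture? It would have to offset the SATB1 loss, shift SATB2 independently or damage the cells enough to make the lysates incomparable. This is a common exposure for cultured cancer cells, and loading equal protein largely cancels any general fall in protein content. Your premise also assigns the faster degradation to the enzyme, so the prediction doesn't depend on these blots proving the mechanism.

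The straightforward expectation holds: relative to actin, SATB1 should be clearly reduced across the three replicates, while SATB2 matches vehicle.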